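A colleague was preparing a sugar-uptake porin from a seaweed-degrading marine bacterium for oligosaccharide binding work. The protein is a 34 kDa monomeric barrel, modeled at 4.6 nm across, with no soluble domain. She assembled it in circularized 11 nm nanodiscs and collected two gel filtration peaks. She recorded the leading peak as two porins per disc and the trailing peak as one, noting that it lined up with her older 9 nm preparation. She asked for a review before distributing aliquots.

The aliquots should wait, because the chromatogram does not establish those labels and the opposite assignment is plausible. A circular scaffold sets an upper limit on the perimeter. One porin leaves space for a broad patch of lipid, whereas two push out lipid and may form a smaller, later-running particle. That particle can line up with one-porin discs from a shorter scaffold, so the older preparation offers no confirmation.

She should first test the fit. Allowing 2 nm for the belt leaves a bilayer 9 nm wide. Two porins total 9.2 nm, which points to a crowded oval.

Next she should estimate the lipid content from N = 2(A − nP)/a, where n counts porins, A is the roughly 64 nm² inside the belt, P is the roughly 17 nm² footprint with the pore included, and a is 0.6 nm² per lipid. One porin leaves nearly 160 lipids and two leave about 100, before any further loss through distortion. The second copy thus removes close to 40 kDa while contributing 34 kDa and almost no external bulk. On that basis, the trailing peak should tentatively be listed as two copies.

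The deciding work is to prepare cryo-EM grids from each peak, without pooling, and count barrels in the class averages. She can corroborate the counts by densitometry calibrated for each protein, doubling the molar ratio of porin to scaffold. Weighing whole particles may not separate such similar species.

Finally, she should image the 9 nm preparation. It may have contracted and lost most of its lipid, and a squeezed porin may have an altered conformation.

Reversed elution has been seen in just one system, with lipid displacement inferred as its cause. Her original order could survive, particularly if the leading peak contains aggregates, and it may also hold for spacious or expandable discs or proteins with large soluble regions. The images will tell her which applies.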